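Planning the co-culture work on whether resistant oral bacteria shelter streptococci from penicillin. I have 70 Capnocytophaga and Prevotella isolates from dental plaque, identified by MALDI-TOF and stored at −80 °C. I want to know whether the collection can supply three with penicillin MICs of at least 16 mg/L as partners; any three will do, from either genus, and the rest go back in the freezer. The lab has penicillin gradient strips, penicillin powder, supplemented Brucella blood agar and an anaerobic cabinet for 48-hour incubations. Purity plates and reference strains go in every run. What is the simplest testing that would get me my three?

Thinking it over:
I need three qualifying isolates, so I can stop as soon as I have them. The effort depends on how common they are. Beta-lactamase production is frequent in both oral Prevotella and Capnocytophaga, although not every producer reaches 16 mg/L. If one isolate in five qualifies, I would expect to test about fifteen, and at one in ten, about thirty. Those are planning guesses, but they suggest most of the collection can stay frozen.

I could use the powder to make agar at 8 mg/L and spot all seventy, since growth there implies an MIC of at least 16 on the doubling scale. That saves strips, but it means reviving and checking seventy fastidious cultures and pouring fresh drug plates. A strong producer might also protect neighbouring spots, the very effect I plan to study, so I would end up confirming the hits anyway. Screening would pay only if resistance were rare.

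Are strips good enough on their own? My threshold falls within their range, and supplemented Brucella blood agar with 48 hours of anaerobic incubation suits Prevotella and should support Capnocytophaga too. An isolate that gives a poor lawn can simply be passed over. Readings can vary by a doubling dilution, but I am free to favour those comfortably above the line, and agar dilution would add precision I have no use for.

Taking whichever isolates qualify first could bias the genus mix, but either genus is acceptable and I am not estimating prevalence. Whether they actually shelter streptococci is for the co-cultures to tell me.

I will revive fifteen isolates and test each with one penicillin strip on its own plate, with the usual purity plates and reference strains. I will keep the three highest that read at least 16 mg/L, and thaw another fifteen only if I am short. I think one or two rounds will probably do it, and the powder can stay on the shelf.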